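It is easy to call a mutant fruit fly's sperm development normal because the actin cones that separate bundled sperm travel as they should. Yet cones can travel without wrapping each sperm in its own membrane, and electron microscopy may show that many bundles have failed.

A mouse protein engineered to resist cutting invites a similar mistake. With both basic residues at the cut site replaced, it can have normal abundance, location and pairing while the animal resembles a knockout, possibly through structural damage or blockade of necessary cutting. In each case, something looks right without doing its job.

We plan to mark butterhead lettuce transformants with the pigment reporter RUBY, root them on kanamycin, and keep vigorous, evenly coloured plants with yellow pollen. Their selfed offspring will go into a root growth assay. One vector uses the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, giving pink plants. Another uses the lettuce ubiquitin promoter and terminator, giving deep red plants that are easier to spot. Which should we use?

The parents will be chosen on appearance but needed for a function, and appearance overstates function whenever a further requirement can fail unseen. Like the moving cone or the correctly placed protein, a pollen grain can be present and ineffective. Choosing by visibility could leave us with handsome parents and too few seedlings to assay.

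The parallels cannot tell us which vector carries that risk, but experience with lettuce does. Uniformly deep red plants with the native cassette set only about 0–50 selfed seeds despite good growth and yellow pollen, apparently because they are male sterile. Use the weaker Arabidopsis cassette, whose pink plants usually set seed, and count filled seed before scheduling the assay. Should deep red lines become necessary, give them wild-type pollen from their first flowers and plan on tens of progeny each.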